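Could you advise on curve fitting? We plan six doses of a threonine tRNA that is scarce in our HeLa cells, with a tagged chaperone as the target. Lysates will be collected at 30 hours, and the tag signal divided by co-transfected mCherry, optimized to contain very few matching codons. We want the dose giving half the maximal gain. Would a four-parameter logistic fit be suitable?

Before choosing a model, notice that the quantity you divide by could have a dose curve too. A quotient of two curves need not resemble either. RNA sequencing has a related problem: dividing all genes by one library-size factor leaves false trends in those that don't grow in proportion to it.

Your scaling factor is mCherry, which shares the tRNA pool you are changing. If it climbs mainly at high doses, the ratio could plateau early, giving an excellent fit and too low a half-maximal dose.

I can only suspect this for mCherry in HeLa. However, tRNA-Thr(UGU) elevates optimized GFP in HEK293 cells with barely any matching codons, so codon content is no guarantee. Run all six doses with mCherry alone too. For each protein, calculate signal per total protein relative to zero dose, across independent transfections. Fit the chaperone's own curve, using the logistic if its shape warrants it, and analyse mCherry as a separate response unless it proves flat.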